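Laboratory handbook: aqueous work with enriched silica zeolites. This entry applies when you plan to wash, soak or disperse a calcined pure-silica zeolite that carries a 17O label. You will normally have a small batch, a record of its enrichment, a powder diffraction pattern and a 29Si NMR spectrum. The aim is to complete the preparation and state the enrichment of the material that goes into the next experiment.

Pure-silica AFI, CHA, FER and MFI exchange framework oxygen with liquid water at room temperature, even when hydrophobic and without detectable silanols. Labelled water puts label in, and ordinary water takes it out of CHA. Expect loss from the other three as well. The exchange goes well beyond the surface: a week of stirring in labelled water, with drying at 80 °C, replaces roughly a tenth to a half of the oxygen. That describes uptake, and the size of the loss in ordinary water is not established.

1. First try keeping the labelled batch dry and doing the aqueous work with unlabelled material. This avoids the contact with liquid water that allows exchange.

2. If labelled material must be wetted, split a small portion in two before committing the rest. A trial puts little of a valuable batch at risk. Do this for quick rinses and other frameworks too, since they cannot be assumed safe.

3. Put one half through the full procedure with ordinary water, and keep the other dry. Match the intended time and agitation, because both matter. In CHA, shaking gives about half the uptake of stirring.

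4. Dry both halves identically and weigh them. This keeps differences in drying out of the comparison. Always measure dried powder, as enriched liquid water swamps the spectrum.

5. Record short-flip-angle 17O magic-angle-spinning spectra with the same settings, and divide each integrated intensity by its sample mass. Take a drop beyond measurement scatter as lost label.

6. Use diffraction and 29Si NMR only to assess crystallinity and defects. They often barely change during exchange, and neither measures the oxygen isotope.

7. Mark every sample that has been wet as having unknown enrichment, because its old record may no longer apply. Remeasure it against a standard of known enrichment, and write the new value on the vial before releasing it.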